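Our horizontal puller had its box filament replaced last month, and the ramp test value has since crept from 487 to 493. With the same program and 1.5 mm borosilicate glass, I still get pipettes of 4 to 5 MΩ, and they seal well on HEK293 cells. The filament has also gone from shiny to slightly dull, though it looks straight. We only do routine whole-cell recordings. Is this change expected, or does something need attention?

This is expected, and nothing needs attention. A rise from 487 to 493 is only about 1%, well within the normal variation as a new filament settles in, and the surface usually dulls with use. Your pipettes are the best test, and 4 to 5 MΩ with good seals is just what you want, so leave the program alone.

Log the ramp value every month or so, and rerun it when you open a new batch of glass. If the tips eventually get blunter and their resistance falls, raise the heat about 5 units at a time, staying close to the current ramp value. Inspect the filament and its clamps if the ramp jumps by tens of units or pulls become inconsistent, and replace it if it is sagging, thinning or cracked.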